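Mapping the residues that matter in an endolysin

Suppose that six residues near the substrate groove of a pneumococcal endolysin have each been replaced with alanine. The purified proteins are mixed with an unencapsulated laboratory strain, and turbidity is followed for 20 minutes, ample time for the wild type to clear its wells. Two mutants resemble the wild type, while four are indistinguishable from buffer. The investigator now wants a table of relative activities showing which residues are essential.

Repeat the assay for at least three hours, and report each protein's lag separately from its maximal rate. Lysis is often sigmoidal, and a weakened enzyme may leave turbidity unchanged for over an hour, then clear the suspension and kill about as well as wild type. Twenty minutes cannot distinguish this behavior from inactivity.

Use equal enzyme concentrations, since dose affects lag. Start near OD 0.6, read every minute, and shake briefly every five minutes. Correct for the decline in enzyme-free wells, then fit OD(t) = A2 + (A1 − A2)/[1 + exp((t − t0)/τ)], where A1 and A2 are the upper and lower plateaus, t0 is the midpoint, and τ is the width. Tabulate the lag, t0 − 2τ, and maximal rate, (A1 − A2)/(4τ). Confirm killing with viable counts against time-matched controls at one and three hours.

The three-hour guideline rests on limited evidence, so extend any unfinished curve before fitting it. If a trace stays flat, state only that no lysis occurred within that time at that dose.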